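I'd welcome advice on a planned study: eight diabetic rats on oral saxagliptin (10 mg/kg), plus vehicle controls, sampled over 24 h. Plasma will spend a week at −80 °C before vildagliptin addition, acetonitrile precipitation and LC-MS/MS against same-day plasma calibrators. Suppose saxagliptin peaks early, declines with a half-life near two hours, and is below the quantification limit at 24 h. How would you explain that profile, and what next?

Let's draw the curve first. An early peak means quick absorption, and the fall reflects metabolism, including formation of active 5-hydroxy saxagliptin, plus excretion. With a two-hour half-life, we pass through about eleven half-lives between the peak and 24 h, a roughly 2,000-fold drop. A peak of, say, 1,000 ng/mL would leave about 0.5 ng/mL, which could easily be below our quantification limit.

Could we be losing drug after collection? Saxagliptin's amine can cyclise onto its nitrile, particularly when warm or alkaline, and neither fresh calibrators nor vildagliptin added after thawing would correct for storage loss. But that chemistry should be very slow at −80 °C, and a week is short. Also, losing the same fraction from every tube would lower Cmax and AUC while leaving peak time and half-life unchanged. To manufacture this decline, we would need losses that grew many-fold with sampling time, which is implausible with similarly handled samples. Autosampler losses would largely be shared by the calibrators. Low and high QCs stored and thawed alongside the samples would document the absolute accuracy.

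So we'd read this as real, rapid absorption and elimination, with little parent accumulation expected on daily dosing. We'd report Cmax, Tmax, AUC and apparent half-life from the quantifiable points, and record 24 h as below the limit. Next we'd measure 5-hydroxy saxagliptin and plasma DPP-4 activity against the vehicle group, ideally with a glucose challenge. The active metabolite and slow release from the enzyme can make inhibition outlast measurable parent drug, so those results should set the dosing interval.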